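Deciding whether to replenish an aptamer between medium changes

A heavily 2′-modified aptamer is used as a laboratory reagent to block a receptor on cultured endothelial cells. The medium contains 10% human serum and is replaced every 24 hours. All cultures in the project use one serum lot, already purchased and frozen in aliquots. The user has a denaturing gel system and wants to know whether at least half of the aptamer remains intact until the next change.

Most people would incubate the aptamer in their own medium and see whether half is left at 24 hours. Here, that is the right test.

A single serum and a fixed cutoff mislead when the result must hold in other people's sera, as it must for a drug candidate. Nuclease activity can then change the half-life more than tenfold, which calls for several sera and a clinically validated aptamer tested alongside. These cultures, however, will only encounter the lot being tested, and the 24-hour limit comes directly from the feeding schedule. Extra donors and a clinical benchmark would not alter the decision.

1. Thaw an aliquot of the project's serum and make complete medium exactly as for the cultures. Use medium that has been on the cells if you want to include nucleases they release.

2. Make the starting sample by quenching a portion of medium and then adding aptamer.

3. Incubate aptamer at its working concentration in the remaining medium at 37 °C, preparing replicate tubes.

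4. Quench equal volumes after 1, 2, 4, 8 and 24 hours. Should much of the material be gone at the first point, repeat with earlier sampling.

5. Resolve the samples by denaturing PAGE and express each full-length band as a fraction of the starting band.

6. Fit exp(−kt) and convert to a half-life with 0.693/k. When more than half remains in the last sample, simply record that the half-life exceeds 24 hours.

7. Check that aptamer incubated for a full day still blocks the receptor.

If at least half persists and blocking is retained, add aptamer only with each medium change. Otherwise, replenish it at intervals shorter than the measured half-life. Record the lot number and serum percentage with the result, and carry on with the cell experiments.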